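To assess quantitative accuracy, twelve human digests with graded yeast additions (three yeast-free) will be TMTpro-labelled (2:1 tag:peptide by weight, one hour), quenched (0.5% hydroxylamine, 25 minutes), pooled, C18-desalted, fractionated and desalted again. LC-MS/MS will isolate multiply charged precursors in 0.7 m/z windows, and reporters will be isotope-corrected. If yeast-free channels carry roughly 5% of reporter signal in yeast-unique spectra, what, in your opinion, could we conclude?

Signal in those channels must come either from human peptides fragmented alongside the yeast precursor or from label ending up in the wrong place.

Cross-labelling after pooling would require active tag to survive the quench. However, 0.5% hydroxylamine is roughly 150 mM, normally a large excess over the remaining NHS ester, and 25 minutes is ample in labelling buffer. Isotopic spillover is also an unlikely explanation, since you correct for it and the residual should be well below 5%. Co-isolation, by contrast, is expected: fractionation and a 0.7 m/z window reduce the human background without eliminating it.

I would conclude that you have ordinary co-isolation interference, which compresses yeast ratios towards one. If the 5% is the sum of the three yeast-free channels and human loading is equal, each channel carries about 1.7% as background. Across all twelve, roughly 20% of the reporter signal in those spectra is then human-derived. The direction of changes should generally hold, but fold changes will be underestimated, most severely for comparisons involving your lowest additions. Plotting reporter signal against yeast input should give a line whose positive intercept matches the yeast-free channels.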